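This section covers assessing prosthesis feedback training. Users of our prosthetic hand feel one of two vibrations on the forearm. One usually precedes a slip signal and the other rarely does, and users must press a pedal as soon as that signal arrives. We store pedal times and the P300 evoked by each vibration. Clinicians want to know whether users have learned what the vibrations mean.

Most people would first subtract the two average P300s, but users who understand the warning and rarely prepare can score zero.

1. Within each user, pair trials across vibrations with pedal times within 5, 10 and then 15 ms. Average the likely-minus-unlikely amplitudes, because this isolates the cue.
2. Within the likely-slip vibration, subtract the slowest third's amplitude from the fastest third's, because this isolates speed.
3. If only step 2 reproduces the plain difference, report cue use and test understanding by forced choice.

Published findings conflict, so confirm the pattern in your recordings.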